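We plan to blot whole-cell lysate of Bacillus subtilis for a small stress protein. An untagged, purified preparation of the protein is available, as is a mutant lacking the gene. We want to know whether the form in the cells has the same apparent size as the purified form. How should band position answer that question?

Start with what sets a band's position. Migration depends on the protein itself and on its sample, since salt, lipids, detergent and load can all alter mobility. As rough bookkeeping:

Observed offset = effect of protein difference + effect of sample difference.

Comparing lysate with pure protein leaves both terms unknown, so an offset alone cannot establish modification. The second term is real in E. coli, where whole-cell lysate slows the small protein CfaB. In Bacillus, treat it as a possibility.

To cancel that term, give both proteins the same surroundings. Add 500 ng of purified protein to mutant lysate matched to the test sample in buffer and cell density. Prepare 500 ng alone, the test lysate, and plain mutant lysate to reveal background. Mix each 1:1 with 2x Laemmli buffer and load equal volumes.

Now mixture versus pure standard shows the sample effect, while test versus mixture shows any remaining protein difference. Run all four lanes on the first gel, and report the same apparent size if the cellular band aligns with the mixture.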